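Can a staining pattern be reproducible and still be misread? Vesicles that bind a general antibody to a protein, but not one to its precursor, seem to contain only the processed form. Yet cells lacking detectable processed protein look the same, possibly because a fold or partner obscures the precursor's site.

Repeating a measurement cannot distinguish a missing site from an unreachable one.

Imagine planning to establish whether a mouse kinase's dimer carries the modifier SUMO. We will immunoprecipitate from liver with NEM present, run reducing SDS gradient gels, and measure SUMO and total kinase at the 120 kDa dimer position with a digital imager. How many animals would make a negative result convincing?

Every replicate would examine a structure that has never been fully opened. If that structure blocks a probe, it will do so each time, and the bias will look like consistency. The total-kinase antibody matches the microscopist's general stain, while the SUMO antibody may be the excluded one. More mice could simply increase our confidence in a false negative.

A dimer sturdy enough to survive SDS can keep SUMO from its antibody even on a Western blot. The evidence covers only two related kinases, but warrants a pilot before animal numbers are set. Split one immunoprecipitate, preserve the dimer in one share, and give the others extended incubation in reducing 2× SDS loading buffer, initially trying 5 to 60 minutes at 95°C. Find the least treatment that recovers nearly all the dimer as monomer, then look for SUMO emerging around 75–80 kDa. Base the replication on that preparation, and count a negative only when dissociation succeeded and a SUMO-positive control was visible.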